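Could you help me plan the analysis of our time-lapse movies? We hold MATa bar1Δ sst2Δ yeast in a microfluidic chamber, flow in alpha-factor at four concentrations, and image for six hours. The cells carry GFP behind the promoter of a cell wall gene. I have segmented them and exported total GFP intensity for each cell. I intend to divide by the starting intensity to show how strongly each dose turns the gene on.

A cell's total intensity reflects all the GFP it has accumulated, and pheromone increases that amount generally as cells shmoo. Sensitized strains can brighten three- to fourfold with any promoter. This boost follows dose, needs Ste12, and persists in far1Δ cells, so dividing by the first frame can mimic induction.

1. Image matched PGK1-GFP and TDH3-GFP strains and reporter-free cells at every dose, including zero. Check that segmentation retains shmoos.
2. Subtract autofluorescence for the same dose and time, and calculate R, the treated signal divided by the untreated signal.
3. Calculate the same ratio, B, for the constitutive strains. Plot both R and R/B, carrying replicate uncertainty from both terms.
4. Run parallel cultures on a cytometer, divide background-subtracted fluorescence by linear side scatter, and recalculate the fold changes. The controls should approach one. Segmented cell size might substitute for scatter, but test that against the same controls.

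Corrected curves near one show no detectable specific regulation. Confirm any clear rise or fall by measuring mRNA.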